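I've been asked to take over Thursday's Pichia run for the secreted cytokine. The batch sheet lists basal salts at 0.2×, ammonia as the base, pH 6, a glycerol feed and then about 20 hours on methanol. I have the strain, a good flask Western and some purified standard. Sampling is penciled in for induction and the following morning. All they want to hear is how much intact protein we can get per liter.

Where does my nitrogen come from? A fifth of the phosphoric acid draws in only about 70 mM ammonium, and afterward the pump just chases pH. That leaves me open to sudden proteolysis, and by morning the whole product could be gone for good.

So I'll write 5 g/L ammonium chloride onto the sheet now, ahead of pH adjustment and inoculation. The starvation explanation isn't proven, and this protein may behave differently, so I'll also arrange ammonium readings and reducing-gel samples every few hours once glycerol feeding begins.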